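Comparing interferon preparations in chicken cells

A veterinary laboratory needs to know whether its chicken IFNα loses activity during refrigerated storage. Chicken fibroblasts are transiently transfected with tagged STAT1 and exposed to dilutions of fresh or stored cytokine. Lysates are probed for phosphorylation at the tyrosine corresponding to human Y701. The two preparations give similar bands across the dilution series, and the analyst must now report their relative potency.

Similar bands imply similar potency only if interferon produced them. Excess STAT1 can become phosphorylated independently of the receptor, flattening real differences. The evidence comes from mouse cells and does not hold everywhere, so chicken cells need their own check. Test normal and receptor-knockout cells, each with and without cytokine. Calculate induction as the treated phospho/total ratio divided by the untreated ratio. A usable assay gives strong induction in normal cells and little signal in knockouts. If knockout bands persist, compare the preparations using native STAT1 in untransfected cultures.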